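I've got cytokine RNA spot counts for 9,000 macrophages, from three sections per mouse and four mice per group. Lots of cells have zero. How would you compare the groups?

I'd compare mice, so your n is four per group. For each mouse, pool its three sections and calculate mean spots per macrophage, zeros included. Run Welch's t-test on the logs of those means, report the fold change with its 95% confidence interval, and plot every mouse. Testing 9,000 cells as independent observations would greatly overstate your certainty.

Because cytokines often come from a minority of cells, also calculate each mouse's percentage of positive cells and mean count among positives. That separates more cells responding from more RNA per responder. Set the positivity threshold from your negative control probe, and choose your primary outcome before testing.

If you need to adjust for cell area or staining batch, use a negative binomial mixed model, such as glmmTMB in R, with random effects for mouse and section within mouse, batch as a covariate, and log area as an offset. Its p-values can be optimistic with so few mice. Lots of zeros don't by themselves call for zero inflation, since the negative binomial often accommodates them.

Skip Mann-Whitney, which with four per group reaches two-sided significance only if the groups separate completely. Before testing, check your housekeeping probe by section, if you ran one, because poor RNA preservation can masquerade as biological zeros.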